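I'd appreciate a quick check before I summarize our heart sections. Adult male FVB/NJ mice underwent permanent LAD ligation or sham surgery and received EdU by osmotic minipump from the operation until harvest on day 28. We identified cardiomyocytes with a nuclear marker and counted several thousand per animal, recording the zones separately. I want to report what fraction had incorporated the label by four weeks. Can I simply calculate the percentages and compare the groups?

EdU records only the DNA synthesis that occurs while it is available. This makes first-week injections misleading in these mice, since cardiomyocyte labeling seems to peak around days 12–15 at roughly tenfold or more above early levels. Your pumps supplied label throughout that period, so proceed as planned.

For each mouse and zone, calculate 100 × labeled cardiomyocyte nuclei / all cardiomyocyte nuclei. Compare with matching sham regions, treating animals as replicates. Report the result as cumulative four-week incorporation, which may exceed short-window values and does not establish division.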